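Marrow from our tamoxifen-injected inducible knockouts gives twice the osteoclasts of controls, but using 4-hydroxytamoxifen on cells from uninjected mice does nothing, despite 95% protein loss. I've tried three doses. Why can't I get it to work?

With 95% protein loss, your 4-hydroxytamoxifen is working, so I'd stop adjusting the dose. My best bet is that deletion in the mouse changes the marrow you harvest through another cell type. Altered stroma, cytokines or hormones may prime osteoclast precursors or increase their proportion, which could explain the whole twofold difference, even in defined M-CSF and RANKL. Deleting in cultured macrophages would miss that.

The next possibility is timing, since the protein may disappear after the step it controls. Treat during M-CSF expansion and confirm loss on the day you add RANKL. Also try a lower RANKL range, around 10 to 30 ng/mL, because maximal stimulation can hide an increase. Finally, tamoxifen and Cre can have effects of their own, so make sure your controls were injected too, ideally including Cre-only mice.

To check marrow composition, take marrow from injected knockouts and controls, measure precursor frequency by flow cytometry (CD115, c-Kit and CD11b), and compare directly plated marrow with expanded macrophages replated at equal numbers. If the difference disappears after replating, composition is the likely explanation. If it persists, the cells may still be primed, since replating need not erase their history. They could also need the protein at an earlier progenitor stage, or need longer without it.

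Use a myeloid Cre or marrow chimeras to establish which cells are responsible. Until then, report that knockout marrow forms more osteoclasts without calling the effect cell-intrinsic, and include your negative culture result as part of the finding.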